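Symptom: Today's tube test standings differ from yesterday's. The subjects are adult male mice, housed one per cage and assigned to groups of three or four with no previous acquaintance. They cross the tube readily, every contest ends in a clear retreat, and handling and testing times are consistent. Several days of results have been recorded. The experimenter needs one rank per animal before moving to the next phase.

Likely cause: The mice may have no settled relationships yet. Brief tube contests can reveal dominance among cagemates, but seem to provide too little territorial interaction to create it among strangers. Do not count on winner and loser effects to fix the order within a week.

Remedy: Add home-cage encounters, as follows. The second step matters most.

1. Confirm that group members come from different litters and are within two weeks of age and roughly two grams. Keep them singly housed for five to seven days before starting, and thereafter.
2. Stage a resident-intruder round robin in dim red light. Every pair meets twice, once in each home cage, for 30 to 60 minutes. This takes n(n−1) sessions, or twelve across about six days for four mice.
3. Time each animal's fleeing, avoidance, curling up and upright fending. Divide his total by the sum for both opponents. Larger fractions point to lower rank more reliably than raw times do. Do not substitute attack counts or body weight.
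4. Resume tube testing for at least seven days. Run two round robins a day, reversing the animals' order for the second.

Confirming the fix: Follow Elo ratings, which respond most to surprising results, and look for trajectories that stop crossing. Rate stability between round robins from zero (every rank changed) to one (none changed). Keep a count of consecutive repeated outcomes for each pair, returning to zero at a reversal and stopping at four, or three in trios. Compare both measures with simulated fifty-fifty contests. Proceed only after at least four round robins with unchanged ranks. The top male should be steadiest, while the bottom one may be less so.

Limits: This advice rests on one laboratory's C57BL/6J males, and other labs' results are mixed. Longer tube testing might also work. To check that any improvement goes beyond practice, run a tube-only group on the same timeline.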